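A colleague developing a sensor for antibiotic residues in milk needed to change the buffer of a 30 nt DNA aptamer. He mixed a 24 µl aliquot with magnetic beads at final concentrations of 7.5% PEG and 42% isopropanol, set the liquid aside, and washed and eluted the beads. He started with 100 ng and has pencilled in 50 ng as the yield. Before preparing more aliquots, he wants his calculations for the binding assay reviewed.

A DNA strand of 30 nt barely binds SPRI beads at 42% isopropanol and 7.5% PEG. That much alcohol captures most of a strand twice as long, but half recovery of a 30-mer takes about 53%. His eluate probably contains only a few nanograms, so using the pencilled figure could make a good aptamer look inactive.

He should use 54.5% isopropanol. The total volume is the sample volume divided by (0.625 − 0.545), or 300 µl for each aliquot. This requires 112.5 µl of bead suspension (20% PEG, 2.5 M NaCl) and 163.5 µl of pure isopropanol. Adding alcohol alone would dilute the PEG. The liquid he set aside should still hold the missing aptamer, and he can rescue it by adding the difference between these volumes and those already used.

Even then, he should budget for losing around two-fifths. Folded or modified aptamers may depart from these estimates, so he should compare input and eluate by fluorometry and base the assay on the measured concentration.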